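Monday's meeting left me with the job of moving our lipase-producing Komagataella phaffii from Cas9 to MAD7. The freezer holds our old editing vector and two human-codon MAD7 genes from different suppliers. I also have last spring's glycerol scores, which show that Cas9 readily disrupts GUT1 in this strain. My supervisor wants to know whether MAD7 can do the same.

The piece I mustn't copy blindly is the vector's SV40 nuclear localization signal. Using the yeast's Set7 signal there can make MAD7 roughly ten times as effective, or better, so testing SV40 alone could make me dismiss a usable enzyme. I'll make four plasmids, fusing each supplier's gene to each signal at the C terminus, because the pairing matters and the ranking is only thinly supported. With a shared GUT1 guide, I'll score fifty random colonies apiece on glycerol and log transformation yields. Host recoding can wait, since it may wipe out editing altogether.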